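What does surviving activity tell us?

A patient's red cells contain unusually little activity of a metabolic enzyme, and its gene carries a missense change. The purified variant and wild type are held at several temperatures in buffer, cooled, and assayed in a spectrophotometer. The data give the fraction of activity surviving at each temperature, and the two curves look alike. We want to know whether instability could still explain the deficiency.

Consider a simple model in which a fraction f of the enzyme is partly unfolded, and two such molecules join irreversibly with rate constant k. Active enzyme, at concentration C, then disappears as dC/dt = −kf²C². After time t, the surviving fraction is

S = 1/(1 + kf²C₀t).

The midpoint, T50, is therefore the temperature at which kf²C₀t = 1.

Both k and f depend on the medium. The concentrated macromolecules in a red cell favour association and alter folding pathways, and they need not affect both proteins equally. Equal midpoints in buffer therefore do not imply equal midpoints under crowding.

It follows that four curves are needed. Heat each protein with and without 30% Ficoll, in triplicate, holding C₀ and t constant. Cool, dilute to the same low Ficoll concentration, and assay against matched unheated controls. In each medium, calculate ΔT50 = T50(variant) − T50(wild type). Then calculate

D = ΔT50(Ficoll) − ΔT50(buffer).

Any shift common to both proteins cancels. A confidence interval for D wholly below zero means that Ficoll selectively disadvantages the variant. No typical size is established, so vary the Ficoll concentration and try dextran and sucrose before attributing D to crowding.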